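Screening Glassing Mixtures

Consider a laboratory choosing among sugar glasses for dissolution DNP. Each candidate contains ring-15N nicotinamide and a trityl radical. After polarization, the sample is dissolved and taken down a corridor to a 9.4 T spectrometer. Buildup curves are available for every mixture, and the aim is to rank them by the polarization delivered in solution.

A ranking is meaningful only if polarization survives the corridor. Neutral buffer seems reasonable for a nitrogen with a pKa of 3.35, but it allows almost complete relaxation at low field, making every glass look useless. Mild alkali restores some signal, and the lifetime increases further toward pH 13. Proton exchange is a plausible but unproven explanation.

Dissolve every candidate in light water with 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH, brought to pH 13. Check that each product lies at pH 12–13, and measure it unneutralized after the same delay. Protective additives and magnetic carriers are unnecessary. Heavy water is ineffective at neutral pH and can cost both lifetime and polarization in base.

Exclude alkali from the glasses, since it hydrolyzes nicotinamide. Integrate the peak near 300 ppm. In the lengthy thermal reference, also include the nicotinate that forms about 1.8 ppm upfield, or polarization will be overstated.

Experience is limited and inconsistent across laboratories. Run a pH series with one glass before screening the rest.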